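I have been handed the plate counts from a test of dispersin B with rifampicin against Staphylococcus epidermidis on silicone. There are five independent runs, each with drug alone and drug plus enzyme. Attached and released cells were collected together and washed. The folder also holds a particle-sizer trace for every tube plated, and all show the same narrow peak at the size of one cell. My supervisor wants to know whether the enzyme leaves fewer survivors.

My first question is whether a colony stands for the same thing in both treatments. The count equals the number of viable cells divided by the mean number of viable cells per colony-forming particle. That becomes a problem when staphylococcal aggregates survive processing in one arm and are broken apart by enzyme in the other. The enzyme arm then gives more colonies per survivor, and a real benefit can vanish from view.

The traces settle this. They come from the very tubes that were plated, and they show single cells with or without dispersin B. The divisor is about one throughout, so I have no reason to add a digestion step or adjust the counts. Detached cells were collected too, so I will not mistake removal for death.

I will take log10 counts, subtract drug alone from drug plus enzyme within each run, and calculate a paired t interval. A clearly negative difference means fewer survivors. If the counts are similar, I will write that there was no detectable extra killing and give the interval.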